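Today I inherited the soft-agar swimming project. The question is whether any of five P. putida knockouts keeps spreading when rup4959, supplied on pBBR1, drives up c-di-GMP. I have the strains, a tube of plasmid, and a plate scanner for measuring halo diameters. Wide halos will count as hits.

An inactive cyclase would also give me wide halos. Electroporating that DNA risks rearranging it, going by one lab's unquantified observation, so I will conjugate it from E. coli with a pRK600 helper instead. Before inoculating swim plates, I will streak 50 exconjugants per knockout, check wrinkling at 48 hours, and keep each morphology. For smooth swimmers, I will compare the plasmid's restriction pattern with the stock, cure by unselected growth, repeat the mating and examine another 50. Only a reproducible phenotype that complementation corrects will count.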